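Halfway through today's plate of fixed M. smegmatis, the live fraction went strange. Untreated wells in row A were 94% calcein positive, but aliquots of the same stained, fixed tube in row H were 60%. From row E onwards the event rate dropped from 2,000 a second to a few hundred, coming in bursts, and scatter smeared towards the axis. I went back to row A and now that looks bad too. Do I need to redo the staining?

No, your staining is very unlikely to be the problem. This looks like a partial clog, probably from M. smegmatis clumps. The same tube gave both results, row A now fails too, and fading dye wouldn't cause bursts of events or smeared scatter.

Cover and refrigerate the plate, then work through these steps:

- Check the sheath level, waste tank, cap seals and sheath filter, since air or lost pressure is the next likeliest cause. Refill and purge bubbles if needed.
- Backflush or run the unclog cycle, followed by the approved cleaner (usually 10% bleach) and then water for about ten minutes each.
- Run QC beads. Tight peaks and a steady rate mean the fluidics have recovered. If they pass in tube mode but fail from a plate, suspect the plate sampler. If they still fail after two cleans, call whoever maintains the instrument.
- Resuspend a row A well, check it has enough volume, and confirm it reads near 94% again.

Then rerun the plate, ideally today, after passing samples through a 35 to 40 µm mesh. Adding 0.05% Tween 80, mixing before each well and rinsing between rows should reduce recurrence.

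Discard the original data from row E onwards, and inspect scatter against time for rows A to D, since the blockage may have started before you noticed it.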